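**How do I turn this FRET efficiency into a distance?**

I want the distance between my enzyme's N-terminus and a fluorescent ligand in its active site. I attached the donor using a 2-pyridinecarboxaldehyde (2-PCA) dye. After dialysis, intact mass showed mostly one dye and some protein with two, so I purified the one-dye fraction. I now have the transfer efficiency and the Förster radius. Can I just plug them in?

A one-dye fraction can arise from terminal labeling, from labeling elsewhere, or from doubly labeled protein losing its terminal dye. Your persistent two-dye peak shows that another site reacts, so the distance may start from the wrong place. Even 2-PCAs can leave lasting nonterminal, non-lysine adducts, though their prevalence is unknown.

First digest that fraction and locate the dye by tandem mass spectrometry. If placement is mixed, screen other 2-PCAs and a triazolecarbaldehyde on this enzyme, checking site and retention after dialysis. Apply r = R₀(1/E − 1)^(1/6) only once the donor is terminal at measurement time.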